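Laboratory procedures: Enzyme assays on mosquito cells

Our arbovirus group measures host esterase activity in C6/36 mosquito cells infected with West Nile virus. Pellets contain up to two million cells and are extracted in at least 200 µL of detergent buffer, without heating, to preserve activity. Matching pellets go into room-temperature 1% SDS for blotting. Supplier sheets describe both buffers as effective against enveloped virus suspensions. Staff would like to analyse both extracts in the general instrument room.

1. Keep both extracts contained until each is validated. Neither denaturing power nor suspension data predicts inactivation of infected cells. With hantaviruses, unheated 1% SDS can fail where gentler 0.5% NP-40 leaves nothing detectable. That limited evidence establishes neither reagent for West Nile virus.
2. Test each complete buffer on at least three infected pellets, using two million cells, 200 µL and the shortest intended contact time. This represents the worst routine case.
3. Perform two rounds of dilution and 100-kDa ultrafiltration, because detergent harms the cells used for detection.
4. Include identically processed saline-treated infected pellets to demonstrate recovery. Lightly spike processed uninfected extract with virus to demonstrate that remaining micelles permit growth.
5. Incubate retentates with fresh permissive cells for at least 7–9 days, passaging as appropriate for this virus, so rare survivors become detectable. Check supernatants by virus-specific immunostained plaque assay.
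6. Reject a buffer if any treated replicate yields virus. Even a low titre means something survived.
7. Obtain biosafety approval for the exact passing conditions, since larger pellets or altered recipes may behave differently.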